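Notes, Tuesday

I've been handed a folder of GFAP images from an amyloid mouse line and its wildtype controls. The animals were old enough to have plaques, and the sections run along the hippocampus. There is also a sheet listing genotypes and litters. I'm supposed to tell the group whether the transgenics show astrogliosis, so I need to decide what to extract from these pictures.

Astrocytes beside plaques gather into GFAP-rich clusters, whereas those farther off may lose the marker. If I collapse everything into one hippocampal percentage, the transgenics could land below wildtype with gliosis in full view. So I need two readouts from one mask, broken down by subregion.

First I'll pick seven or eight matched sections per mouse. On each I'll draw the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, since a layer can gain signal while the larger region loses it.

Then I'll check the calibration, convert to 8-bit, apply an identical threshold throughout and record the positive area inside each outline.

The step that matters most comes next. I'll put that mask through Analyze Particles, using size 1400–Infinity µm², the full circularity range and Show set to Masks. Watershed would break clusters up and hole filling would swell them, so both stay off. The cutoff belongs to 40 µm sections at 10×, which means I should pilot it, see that most lone cells disappear while clusters remain, and fix it before looking at groups.

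I'll measure what remains within the original outlines and pool by mouse and region:

- Total coverage (%) = 100 × Σ positive area / Σ region area.
- Clustered coverage (%) = 100 × Σ retained area / Σ region area.

Both go into the genotype comparison, allowing for litter and multiple testing. If clustered coverage climbs while total coverage holds or drops, I'll read that as suggesting focal astrogliosis. Tying it to plaques requires an amyloid co-stain.

I mustn't expect a reversal, though. Support for it is thin, and most reports describe higher totals. To check my result, I'll lay the masks over the raw images and rerun with slightly shifted settings. Normal astrocytes sometimes touch, so a little wildtype signal is fine, but sprawling networks would send me back to the threshold and cutoff. If the gliosis proves diffuse, the filter will probably add little.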